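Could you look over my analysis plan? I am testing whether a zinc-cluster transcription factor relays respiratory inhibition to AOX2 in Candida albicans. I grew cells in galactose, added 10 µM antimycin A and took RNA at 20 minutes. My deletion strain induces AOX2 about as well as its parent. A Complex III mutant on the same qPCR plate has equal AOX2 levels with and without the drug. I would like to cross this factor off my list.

Go ahead. A retained response can mislead when a compound reaches the promoter by a second route, as cyanide does through Zcf2, hiding the real relay. Your antimycin response disappears without Complex III, so the drug is acting through its target.

Convert your qPCR values to linear expression and calculate (mutant treated − mutant untreated)/(parent treated − parent untreated). If that stays near one across biological replicates, report that the factor is not required for AOX2 induction by Complex III inhibition under these conditions, and move to your next candidate.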